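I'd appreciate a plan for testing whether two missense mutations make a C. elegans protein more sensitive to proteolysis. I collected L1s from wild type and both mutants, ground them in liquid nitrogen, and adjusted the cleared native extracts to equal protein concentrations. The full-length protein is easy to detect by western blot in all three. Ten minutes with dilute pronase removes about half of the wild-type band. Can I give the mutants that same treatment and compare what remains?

Yes. Equal digestion time is the right design for your question.

Pronase times need adjusting by strain when the enzyme is used to permeabilize intact L1s for staining. Some strains are ready within 7 minutes while others take up to 30 or fail to open, so each tube is stopped when fragments and free cells start to accumulate. You have ground the animals and cleared away the debris. Pronase meets your protein in solution, and its rate of cleavage is what you want to measure. Changing the time for each strain would obscure that difference.

1. Thaw matched aliquots on ice, keeping buffer, volume and total protein identical. Make sure the buffer contains no inhibitors that would interfere with pronase.
2. Split each extract into a digestion tube and a mock tube, and bring both to the temperature you used for wild type.
3. Add your established pronase dose from a single fresh dilution. Give the mocks buffer alone. Stagger the additions so that every tube receives exactly ten minutes.
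4. Stop in the same order with protease inhibitors and hot SDS sample buffer, and heat immediately, so that digestion doesn't continue as the protein unfolds.
5. Run equal volumes on one gel, with each digest beside its mock. Stain for total protein to check that bulk digestion was similar, then probe for your target within the linear detection range.
6. Subtract background and calculate the fraction remaining as the full-length signal in the digest divided by the full-length signal in its own mock. This allows for different starting amounts of the target.
7. Repeat with independently grown larvae, and compare each mutant's fraction with the wild-type value from the same run.

If a mutant band vanishes completely, add earlier time points for all three extracts. A consistently smaller fraction remaining supports greater protease sensitivity, although it won't by itself distinguish altered folding from loss of a protective binding partner.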